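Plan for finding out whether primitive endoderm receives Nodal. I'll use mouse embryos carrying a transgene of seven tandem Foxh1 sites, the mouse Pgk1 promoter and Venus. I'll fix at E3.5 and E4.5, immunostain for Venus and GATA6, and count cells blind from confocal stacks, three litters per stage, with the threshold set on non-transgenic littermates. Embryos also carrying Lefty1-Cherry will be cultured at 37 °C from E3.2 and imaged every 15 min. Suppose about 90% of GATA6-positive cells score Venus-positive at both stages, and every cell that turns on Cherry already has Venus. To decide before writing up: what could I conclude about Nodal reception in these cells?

The inference depends on Venus being made only when Nodal signalling acts through the Foxh1 sites. Could it come on anyway? With this construct, that is likely. Mouse Pgk1 is a constitutive housekeeping promoter, routinely used to drive expression in embryonic stem cells and active in early embryos. Unless it has been cut down to a verified minimal promoter, it should produce Venus without any Foxh1 input.

That would explain both observations. A broadly expressed transgene would label about 90% of GATA6-positive cells at both stages, and would already be on in any cell that later expresses Lefty1-Cherry. Non-transgenic littermates only define autofluorescence and staining background, so they cannot reveal promoter-driven expression. Blind counting and more litters do not help with this either.

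I need to rebuild the reporter with a minimal promoter and compare it with a version carrying mutated Foxh1 sites. Its signal should fall in Foxh1-null embryos or with the receptor inhibitor SB431542, added before expression begins because Venus persists. Nodal-null embryos would distinguish Nodal from related ligands. Meanwhile, staining for nuclear phospho-Smad2 in GATA6-positive cells, with and without inhibitor, would give an independent readout.

For now, I can conclude only that the transgene is expressed in most primitive endoderm cells and precedes Cherry. These data do not establish that the cells receive Nodal, so that claim stays out of the write-up.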